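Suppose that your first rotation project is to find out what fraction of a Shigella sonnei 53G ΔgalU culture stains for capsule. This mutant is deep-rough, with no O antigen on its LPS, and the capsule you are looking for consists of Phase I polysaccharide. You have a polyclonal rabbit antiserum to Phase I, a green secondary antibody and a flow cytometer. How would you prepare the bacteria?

Many of you would keep them alive, because formaldehyde reacts with amino groups and this polysaccharide has them. Yet live cells of this mutant stain faintly and inconsistently, and you would count capsule producers as negative. It is the fixed cells that give bright, specific binding. So collect your culture at OD600 0.5 and dilute it to 2 × 10^7 CFU/mL in 0.5% formalin in PBS. Keep it shaking overnight at room temperature. Order matters, since formalin added after the antibodies recovers nothing. Fix today, then wash and stain tomorrow.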